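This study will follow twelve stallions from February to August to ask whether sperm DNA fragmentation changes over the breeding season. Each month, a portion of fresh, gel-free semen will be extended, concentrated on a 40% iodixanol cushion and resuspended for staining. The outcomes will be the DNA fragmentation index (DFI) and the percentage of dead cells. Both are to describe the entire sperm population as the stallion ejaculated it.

The outcomes refer to everything the stallion ejaculated, so dead and fragmented sperm belong in the measured sample. A 40% cushion holds them together with healthy cells, lets only about 4% of sperm through, and leaves DFI almost unchanged.

That behaviour is a problem when the aim is to obtain better sperm. In that case, semen is loaded at 30% iodixanol between 40% and 20% layers and harvested at the 20%/30% interface. Here, such selection would remove about two-thirds of the fragmentation we intend to measure.

Each ejaculate will be mixed gently before sampling. The extended portion will be laid over the cushion and centrifuged at 1,000 × g for 20 minutes. The complete band will be recovered and evenly resuspended before staining, with the same interval from collection to assay every month. DFI and the percentage of dead cells will each be modelled against month, allowing for repeated measurements on each stallion.

All samples will be processed on the plain cushion as proposed, and their values reported as estimates for the ejaculate.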